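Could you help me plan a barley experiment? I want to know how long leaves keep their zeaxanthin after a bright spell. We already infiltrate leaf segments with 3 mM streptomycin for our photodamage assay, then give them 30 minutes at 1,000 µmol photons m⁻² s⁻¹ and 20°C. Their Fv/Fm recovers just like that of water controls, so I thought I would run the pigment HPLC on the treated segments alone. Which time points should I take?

Put the water controls through the HPLC too, and take barley's normal recovery time from them. Streptomycin can slow zeaxanthin epoxidation even when Fv/Fm matches the controls, so treated segments could exaggerate how long the pigment lasts. The epoxidase is nuclear-encoded, but that does not protect it from indirect effects. It may respond to blocked photosystem II repair before fluorescence shows extra damage.

1. Infiltrate dark-adapted segments with water or 3 mM streptomycin for one hour.
2. Apply your usual exposure, then allow recovery at 10–20 µmol photons m⁻² s⁻¹. The epoxidase needs light for full activity.
3. Sample both groups before exposure, at its end, and at intervals up to four hours. Read Fv/Fm after five minutes of darkness, then freeze that same segment for HPLC.
4. From zeaxanthin (Z), antheraxanthin (A) and violaxanthin (V), calculate the de-epoxidation state: DEPS = 100 × (Z + 0.5A)/(V + A + Z). Use pilot variance to choose enough replicates to resolve about ten percentage points.
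5. Compare the curves. Similar peaks followed by a slower fall with streptomycin point to reduced epoxidation, whatever Fv/Fm does. This is the comparison that matters most.
6. Check uptake before trusting a negative result. After eight hours at 2,000 µmol photons m⁻² s⁻¹ and 4°C, treated segments should fail to recover Fv/Fm over 16 hours.
7. If you need to explain a slowdown, test for direct inhibition by adding the drug to thylakoids from preilluminated leaves and following epoxidation. Before claiming degradation, immunoblot the epoxidase and D1, with PsbS and the large Rubisco subunit as controls. Use total leaf extracts, because much of the enzyme can be stromal.

Expect any effect at your exposure to be modest. The evidence is limited and the link to repair is unproven, so let your own paired curves settle the matter for barley.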